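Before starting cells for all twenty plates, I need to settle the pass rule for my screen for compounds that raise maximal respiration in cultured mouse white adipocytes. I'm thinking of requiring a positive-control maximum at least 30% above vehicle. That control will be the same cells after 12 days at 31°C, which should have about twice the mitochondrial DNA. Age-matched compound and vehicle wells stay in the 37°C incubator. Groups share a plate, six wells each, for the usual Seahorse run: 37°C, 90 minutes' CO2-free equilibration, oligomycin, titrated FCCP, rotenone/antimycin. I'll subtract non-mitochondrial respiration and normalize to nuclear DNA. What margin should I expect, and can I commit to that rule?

Twice the mitochondrial DNA makes higher respiration plausible, but it doesn't give you a margin. Copy number tracks capacity when each genome comes with a similar amount of respiratory machinery and fuel supply. Cells adapted to 31°C may have changed both, and the FCCP maximum can be limited by substrate delivery however many genomes are present. Some of their extra mitochondria may simply compensate for slower chemistry in the cold.

The usual Seahorse protocol also assumes that cells were grown at 37°C, so equilibration merely settles them. For your control, those 90 minutes and the run itself are a warming treatment. The extra DNA is unlikely to disappear that quickly, but enzyme regulation and fuel use can shift within that time. The advantage could persist or shrink, and I can't tell which from these facts. Measuring everything at one temperature does remove a direct thermal bias, while your FCCP titration, background subtraction and nuclear DNA normalization deal with underdosing, non-mitochondrial oxygen use and cell number.

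Then there is the shared plate, which cannot spend 12 days in two incubators. With ordinary Seahorse plates, the cells must be grown separately and transferred. Replating works well for cells that sink and attach readily, whereas mature adipocytes are buoyant and fragile, so you may selectively lose the most lipid-laden ones. Any attachment period at 37°C also lengthens the control's rewarming, potentially to overnight. Normalization won't correct either effect, and you could end up rejecting good plates because the control has faded.

I wouldn't commit to 30% or start all twenty plates yet. Run one pilot with 31°C and vehicle cells from three independent differentiations, six wells per group, transferring both identically and using the exact attachment and equilibration times intended for the screen. If every preparation clears 30% by comfortably more than the uncertainty in its six-well comparison, adopt the rule. If the margin is small or erratic, drop the cold control and base plate acceptance on the vehicle wells' FCCP response and variability, with limits set from that same pilot.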